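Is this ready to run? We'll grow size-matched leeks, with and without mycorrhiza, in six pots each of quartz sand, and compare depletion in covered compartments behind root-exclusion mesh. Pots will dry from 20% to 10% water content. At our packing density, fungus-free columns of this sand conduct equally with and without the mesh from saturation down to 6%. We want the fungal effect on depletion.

Best answer: The thing to examine in any partitioned setup is whether the partition penalises the controls. If it does, a treatment can score well just by overcoming it. In drying loam, mesh can impede flow, probably because the soil pulls away, and hyphae may get credit for water that would have moved without them.

For that to happen, the mesh must add resistance at the moistures reached. Your sand conducts just as well with it across a range that includes your whole dry-down, so there is no barrier to correct for.

Go ahead as planned. Measure compartment water loss in both groups, and report the difference with a confidence interval.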